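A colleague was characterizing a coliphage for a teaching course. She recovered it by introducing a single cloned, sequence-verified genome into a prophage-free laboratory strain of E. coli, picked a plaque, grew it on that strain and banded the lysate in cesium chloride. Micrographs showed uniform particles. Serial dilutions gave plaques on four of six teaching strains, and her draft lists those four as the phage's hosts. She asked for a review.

Her conclusion is sound. With environmental isolates, two phages that look identical can remain together through plaque picking and banding, so the hosts belong to the stock until sequencing shows what is in it. This stock, however, began as one verified genome in a host without prophages, which leaves no source for a partner. Screening it for a mixture is unnecessary. Plaques at high dilution also show that the phage multiplied. She should keep the four hosts as written and report each titer relative to that on the propagation strain.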